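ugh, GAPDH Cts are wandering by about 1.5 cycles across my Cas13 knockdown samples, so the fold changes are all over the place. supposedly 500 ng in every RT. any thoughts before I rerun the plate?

Hold off on the rerun, because the same cDNA will probably give the same answer. First sort the GAPDH Cts by condition and look at the technical replicates. If they're consistently later with targeting guides than with non-targeting controls, my bet is that GAPDH really is falling, through Cas13 collateral cleavage or cell stress, especially if your target is abundant. Loading 500 ng won't correct that, and normalizing to GAPDH will understate your knockdown.

If the replicates agree but the scatter ignores condition, suspect RNA input or RT efficiency. A 1.5 cycle spread is nearly threefold, and NanoDrop readings can be inflated by DNA or phenol, while carryover can inhibit the RT. Requantify by Qubit, DNase treat, clean up any dirty samples, and redo all the RTs together from one master mix. If the technical replicates themselves differ by more than about 0.3 cycles, it's probably pipetting or evaporation, and rerunning with a good seal and at least 2 µL of diluted template should fix it.

The quickest test is a small plate with your highest and lowest Ct samples plus controls, measuring GAPDH and two other references, such as TBP and HPRT1, at 1:5 and 1:25 cDNA dilutions. The dilutions should be about 2.3 cycles apart, and a clearly smaller gap suggests PCR inhibition. If only GAPDH moves, use the geometric mean of the stable references. If everything moves together regardless of guide, it's input or RT, though normalization should cancel much of that.

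If everything drops only with targeting guides, check an RNA trace (a clean one doesn't exclude collateral cleavage) and add a mitochondrial transcript such as MT-CO1 (with a no-RT control), since these tend to escape it. Changing references won't cure that problem, so confirm the knockdown with siRNA. You can lower the Cas13 dose or harvest earlier, but if you're using CasRx or DjCas13d against an abundant target, I'd first try hfCas13d, which tends to cut fewer bystander RNAs. That may not hold in every system, so recheck your reference Cts after switching.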